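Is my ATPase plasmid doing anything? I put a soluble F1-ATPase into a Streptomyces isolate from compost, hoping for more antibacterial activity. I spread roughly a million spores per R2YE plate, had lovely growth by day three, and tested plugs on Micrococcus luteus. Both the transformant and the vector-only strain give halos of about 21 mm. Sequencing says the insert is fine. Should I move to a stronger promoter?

A halo reflects how crowded the producer was as well as which genes it carries. Thick lawns can turn antibiotics on by themselves, probably because they starve early. Your vector-only strain may already have the energy shortage that your ATPase was meant to create.

Before recloning, drop to about 1,000 viable spores per plate by spreading 100 µL of a 10⁴/mL suspension. Resist adding more when the growth looks thin. Use 20 mL of R2YE in each 9 cm dish and leave out the added phosphate, which can shut down both strains. Grow at 28 °C and punch equally covered patches on days two, three and four.

This doesn't work in everyone's hands, and the evidence is slim, so run 10⁴ and 10⁵ alongside to see whether your control's halo widens. Compare strains where it stays small and both grow consistently, then repeat. Check dry biomass on cellophane too, since ATP drain can boost growth.

If the halos still match, run mycelium and agar extracts on the same LC-MS. Diameter tracks the logarithm of concentration, and individual compounds can differ tenfold or more behind similar halos.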